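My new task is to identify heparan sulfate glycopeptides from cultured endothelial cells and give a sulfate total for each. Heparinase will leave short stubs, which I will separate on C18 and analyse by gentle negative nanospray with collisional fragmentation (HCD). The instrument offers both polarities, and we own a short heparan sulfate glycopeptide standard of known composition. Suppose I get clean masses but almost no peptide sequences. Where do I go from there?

The whole method has been arranged around keeping one delicate group attached, as though every stage threatened it equally. Yet a bond that fails under collisions may hold during mild ionization, probably because far less energy reaches it. Only that milder stage comes before the intact mass is read.

I would be using negative mode to protect sulfates, at the price of poor peptide fragmentation. Persisting could leave me with masses that belong to no identifiable protein.

On trimmed chondroitin sulfate glycopeptides, gentle positive nanospray appears to lose little sulfate even though HCD removes much of it, so one run gives peptide and count. I can only suspect that this extends to heparan sulfate, whose N-sulfates are especially fragile. I will therefore inject the standard in positive mode near 1.8 kV. The fully sulfated precursor should dominate, with little co-eluting signal 79.9568 Da lower. If so, I will run the samples that way, sequencing by HCD and counting from precursors. Otherwise I will soften the source, and report minimum counts for as long as the loss persists.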